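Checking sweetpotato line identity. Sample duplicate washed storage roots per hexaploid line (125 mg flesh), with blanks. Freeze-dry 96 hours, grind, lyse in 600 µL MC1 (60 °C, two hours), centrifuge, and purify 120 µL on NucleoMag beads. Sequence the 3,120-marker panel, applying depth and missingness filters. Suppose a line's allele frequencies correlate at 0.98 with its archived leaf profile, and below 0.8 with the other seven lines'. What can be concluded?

Root and leaf from the same clone carry essentially the same genome, so their allele frequencies should agree. Storage roots are rich in starch and phenolics, which raises the question of whether carryover could distort the profile. Centrifugation and bead washing remove most of this material, and any remaining inhibitor would mainly reduce read depth, which the filters address. Both alleles at a marker are read from the same extract, so their ratio is largely preserved.

Poor DNA would also add noise and weaken the correlation. It has no plausible way of making thousands of markers match one particular line. A value of 0.98 itself shows that the root extract reproduces the leaf profile closely, and the small shortfall is consistent with ordinary read sampling in a hexaploid. The gap to below 0.8 for every other line is wide.

The roots match their archived line and are clearly distinct from the other seven. Record the identity as confirmed, with root flesh serving as a suitable DNA source for this check.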